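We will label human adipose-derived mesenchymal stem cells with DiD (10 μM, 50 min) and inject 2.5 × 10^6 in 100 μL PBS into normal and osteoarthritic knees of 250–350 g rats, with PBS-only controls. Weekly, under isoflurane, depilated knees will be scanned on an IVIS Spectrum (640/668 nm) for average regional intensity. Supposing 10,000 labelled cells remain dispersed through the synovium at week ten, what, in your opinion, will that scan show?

Ten thousand cells are only 0.4% of the injected dose, and their light must escape through capsule, fat and skin. DiD is bright, and that many cells might be visible concentrated in a well. In the knee, however, tissue attenuates both excitation and emission, while autofluorescence and excitation leakage at these closely spaced wavelengths raise the background. Dispersal spreads the signal thinly, regional averaging dilutes it further, and any cell division will have reduced the dye per cell.

I would expect the knee to be indistinguishable from PBS controls, so a negative scan would not establish clearance. Determine the detection limit by injecting known cell numbers, and check endpoint synovium by human-specific Alu qPCR or immunostaining.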